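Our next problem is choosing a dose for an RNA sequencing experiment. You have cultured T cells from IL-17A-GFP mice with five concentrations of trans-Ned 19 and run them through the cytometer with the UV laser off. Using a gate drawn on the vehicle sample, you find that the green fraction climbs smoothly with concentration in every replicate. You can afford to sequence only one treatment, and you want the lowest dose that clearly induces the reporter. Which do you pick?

You cannot pick yet. Trans-Ned 19 can itself brighten the GFP channel, even without UV excitation. More drug then pushes more negative cells over the vehicle gate, just as reliably in each replicate, so you might sequence a dose that induces nothing. First, give GFP-negative cells vehicle and each of the five concentrations, handling them like your reporters. Put a cutoff at the 99.5th percentile of each control, and use it only for reporter cells given that concentration. Now redraw the curve, and choose your dose from whatever increase remains.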